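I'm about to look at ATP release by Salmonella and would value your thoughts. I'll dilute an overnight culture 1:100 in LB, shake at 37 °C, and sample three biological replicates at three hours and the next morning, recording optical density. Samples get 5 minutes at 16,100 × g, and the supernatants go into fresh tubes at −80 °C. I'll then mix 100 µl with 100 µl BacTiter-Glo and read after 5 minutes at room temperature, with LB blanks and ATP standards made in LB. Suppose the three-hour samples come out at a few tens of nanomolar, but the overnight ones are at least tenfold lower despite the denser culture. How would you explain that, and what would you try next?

Let's walk the sample through the steps. The spin removes cells, but BacTiter-Glo lyses any that remain, so could we be measuring their contents? A three-hour culture might hold roughly 1–2 μM ATP in total, so we would need around 1–3% of its cells left behind to explain tens of nanomolar. Five minutes at 16,100 × g with careful transfer should leave roughly 0.1% or less. That could contribute to the low overnight reading, but is unlikely to explain the early one.

Next comes the LB, which is fresh in our standards but spent and more alkaline overnight. Could it dim luciferase? We are mixing it equally with buffered reagent, so a modest effect is plausible, but the required 90% suppression is unlikely. Freezing should preserve ATP provided we thaw and read promptly.

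We can therefore read this as a real, growth-phase-dependent fall in extracellular ATP. The concentration reflects release minus removal. Growing cells release some ATP, and by stationary phase removal wins, most likely through hydrolysis at the cell envelope, perhaps with slower release too. Dividing by optical density only strengthens the contrast.

Next we would sample every hour or two to locate the peak, then add about 1 μM ATP to washed stationary cells, heat-killed cells, filtered spent medium and fresh LB, and follow its disappearance. Loss mainly with live cells would indicate cell-associated removal, while loss in the filtrate would indicate soluble enzymes. The time-zero readings would also check recovery in spent medium.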